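A pain researcher would naturally assume that, after the customary wait, killing cells tagged through the marker CX3CR1 removes only microglia. But macrophages in sensory ganglia die too, and they also promote pain. Testing immediately risks crediting microglia with the work of both.

Immunologists meet something similar in mouse colon. Their standard surface markers for dendritic cells also admit unusual macrophages, inflating the count. Staining for CD14 and CD26 separates them. In each case, a trusted identifier has additional owners in a place its users overlooked.

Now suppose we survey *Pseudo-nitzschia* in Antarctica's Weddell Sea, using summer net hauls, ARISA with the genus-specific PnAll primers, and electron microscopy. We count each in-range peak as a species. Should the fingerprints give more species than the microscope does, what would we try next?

Notice that our definition of the genus has travelled to a different flora, where untested relatives may satisfy it. The primers are our surface markers, and other diatoms could be our macrophages. Before announcing cryptic species, we should suspect an overcount.

We have grounds: in the Arctic, PnAll amplifies *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may represent other polar genera. That cannot tell us which Antarctic peaks, if any, are intruders. So sequence the products, starting with the commonest, and build a local size list at 1 bp resolution. This should reveal whether the surplus belongs to *Pseudo-nitzschia*. Admit only confirmed targets to richness and to the denominator for proportions, and report the rest separately.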